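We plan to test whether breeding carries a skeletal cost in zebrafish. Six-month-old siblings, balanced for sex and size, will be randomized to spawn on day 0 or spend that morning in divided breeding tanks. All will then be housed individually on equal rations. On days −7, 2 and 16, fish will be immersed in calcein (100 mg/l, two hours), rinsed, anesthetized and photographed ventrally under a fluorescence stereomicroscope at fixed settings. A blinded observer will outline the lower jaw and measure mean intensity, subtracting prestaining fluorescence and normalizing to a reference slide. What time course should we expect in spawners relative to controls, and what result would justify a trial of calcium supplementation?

I need to know what brightness would mean before predicting its course. Calcein binds accessible mineral, especially at growing surfaces, so new signal reflects uptake more than bone mass. If replacing eggs diverts calcium, I might expect similar groups on day −7, lower uptake in spawning females on day 2, and recovery or rebound by day 16. But zebrafish take up calcium from water and can draw on their scales, so one spawning might leave the jaw unchanged.

Carryover of earlier label is largely handled by the prestaining subtraction. The slide covers lamp drift, while randomization, equal rations and divided tanks cover size, food supply and handling.

What lies inside the outline, though? A ventral photograph collects light from skin as well as bone. Zebrafish carry keratinized breeding tubercles on the lower jaw, and these shed and renew their surface. Fluorescein-type dyes can enter damaged or dead epithelium. I suspect calcein labels these structures, although I am inferring that and do not know how brightly. Physical courtship could wear off stainable caps or expose fresh surfaces, and the divided controls would escape that contact.

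That could produce either a dip or a rise on day 2, fading by day 16 as the skin renews. So even my hoped-for dip and recovery could occur with no change in bone. Subtracting prestaining fluorescence cannot remove dye newly taken up by skin, and blinding cannot separate superimposed tissues.

I therefore cannot predict a direction with confidence, and no intensity curve alone would justify supplementation, because the risk of mistaking surface wear for skeletal cost is unresolved. I would first section jaws from a small pilot of spawners and controls of both sexes on day 2 to locate the dye. I would consider a calcium trial only if spawners then showed a deficit in bone itself, confirmed by a direct mineral measurement such as calibrated micro-CT.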